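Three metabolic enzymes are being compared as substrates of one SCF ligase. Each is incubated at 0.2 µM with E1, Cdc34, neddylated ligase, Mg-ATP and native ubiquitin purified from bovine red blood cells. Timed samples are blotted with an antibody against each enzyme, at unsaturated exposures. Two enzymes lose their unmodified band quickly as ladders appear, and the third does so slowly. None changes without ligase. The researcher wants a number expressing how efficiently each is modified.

Each substrate molecule leaves the unmodified band when it receives its first ubiquitin. Below saturation, that band's intensity is U(t) = aS(t), where S is the unmodified concentration and a reflects the antibody and exposure.

Dividing by the starting intensity on the same blot removes a. The fraction converted is therefore 1 − U(t)/U(0). Raw ladder intensities retain their antibody dependence and cannot be compared between enzymes.

The early slope of conversion reflects the ligase's preference, provided no artificial feature of the reagents handicaps a particular substrate. That condition can fail with His6-ubiquitin, whose tag can suppress modification of one substrate and spare another. Here the ubiquitin is the native protein from blood cells and carries no tag, so that concern does not apply and no ubiquitin comparison is needed.

Fit the early slope for each enzyme. Nothing changes without ligase, so there is no background to subtract. Multiply by 0.2 µM to obtain initial rates, and rank them directly. The third enzyme is the poorest substrate under these conditions in vitro.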